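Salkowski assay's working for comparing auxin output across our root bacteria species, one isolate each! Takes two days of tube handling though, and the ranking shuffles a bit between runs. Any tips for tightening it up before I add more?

I'd move to a plate format and standardise the inoculum, since growth differences are the likeliest reason for the shuffling.

1. Start fresh precultures at the same OD600, around 0.05, in one batch of medium with fixed L-tryptophan, typically 0.5 mg/mL. Deep 24-well plates with breathable seals save handling, but compare them with tubes once because aeration changes output.
2. Harvest at a fixed time, record OD and spin the plate. Report both concentration and concentration per OD. One trial at 24, 48 and 72 hours will show whether species peak at different times.
3. Using a multichannel, mix supernatant with reagent at your usual ratio in a 96-well plate. Read at 530 nm after exactly 30 minutes in the dark, then remove it promptly because the acid fumes corrode readers.
4. Include uninoculated blanks, 0 to 100 µg/mL IAA standards in the same medium, and one reference isolate on every plate.
5. Run three independent cultures on different days, and treat isolates that keep swapping places as tied. You can freeze supernatants in the dark and assay them together.

Report IAA equivalents, since other indoles react too, and confirm your best producers by HPLC or LC-MS. With one isolate each, you're ranking isolates, and strains within a species can differ widely. If species differences are the goal, expand to three to five independent isolates each before adding more species.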